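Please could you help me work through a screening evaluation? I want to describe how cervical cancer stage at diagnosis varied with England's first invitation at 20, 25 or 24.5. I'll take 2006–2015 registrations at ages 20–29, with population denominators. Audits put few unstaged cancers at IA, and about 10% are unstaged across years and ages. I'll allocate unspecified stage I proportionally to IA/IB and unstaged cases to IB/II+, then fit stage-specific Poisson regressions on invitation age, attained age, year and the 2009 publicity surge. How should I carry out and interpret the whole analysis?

I first wonder whether allocating unstaged cancers could manufacture a trend. At a steady 10%, with few truly IA, it is unlikely to. I would split them using observed IB/II+ proportions within age and year, allocate unspecified stage I similarly, and check extreme allocations.

I also need to separate invitation policy from age and calendar time, since policy follows birth cohort. Its abrupt changes help, provided I use narrow age bands, separating 24, 24.5 and 25, and a smooth year trend.

I would therefore proceed as planned. I would assign policy from birth date and rollout dates, tabulate cases and woman-years, and fit IA, IB and II+ separately with log person-years offsets. I would include a policy-by-age interaction and a term for the 2009 surge, allow for overdispersion, and bootstrap the allocation. Then I would report absolute rates, rate ratios and cumulative incidence over ages observed under each policy.

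I expect a peak, mainly IA with some IB, at first screening around 25, moving earlier with invitation at 24.5. That largely reflects detection of prevalent cancers. Harm from later invitation would be better indicated by higher cumulative II+ rates, remembering that the 24.5 cohorts have little follow-up by 2015.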